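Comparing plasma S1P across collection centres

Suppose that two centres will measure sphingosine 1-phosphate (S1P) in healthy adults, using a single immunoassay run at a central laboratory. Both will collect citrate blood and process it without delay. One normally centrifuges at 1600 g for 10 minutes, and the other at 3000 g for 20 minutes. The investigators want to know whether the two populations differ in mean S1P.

A plasma S1P value is the product of both the donor's blood and its separation. Gentle centrifugation leaves platelets behind and gives high readings. Moderate centrifugation gives the lowest, provided most platelets are removed. At 2000 g or more for 20 minutes, healthy citrate plasma reads slightly higher again, for reasons still unknown. Simply comparing the centres' means would therefore mix population with preparation.

The best design gives both centres the same immediate 10-minute spin, fixed within 1000–2000 g, followed by prompt plasma removal and storage at −80 °C. Because the effect of spinning varies from one laboratory to another, each centre should first split several donations between that setting and 2000 g for 20 minutes, then measure platelets and S1P. Where platelets persist, the first thing to try is a second spin of the separated plasma before freezing, at 15,000 g for 10 minutes, followed by another comparison. Where few persist, the moderate spin stands. Both centres should then adopt the same final procedure before recruiting.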